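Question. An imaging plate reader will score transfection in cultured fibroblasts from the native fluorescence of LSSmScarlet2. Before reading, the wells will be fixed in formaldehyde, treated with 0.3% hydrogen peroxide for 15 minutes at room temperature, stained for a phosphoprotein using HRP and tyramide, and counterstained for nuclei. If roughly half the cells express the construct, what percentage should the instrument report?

Model answer. The instrument counts labels that still work at the end of processing, and this processing includes a step designed to disable a protein. Such a step can damage bystanders as well as its target. An automated count cannot tell a ruined label from one that was never present.

The intended target here is cellular peroxidase, and the bystander is LSSmScarlet2. Nuclei will still be counted while red cells drop out, so I would predict well under half, conceivably zero. The precise figure for fixed monolayers needs testing, but a successful transfection could easily be judged a failure.

Although 0.3% is at the bottom of the customary range, 15 minutes in it can quench LSSmScarlet proteins fully, however well they tolerate acid or guanidinium. The assay should be rebuilt without the block, using a far-red fluorophore-conjugated secondary for the phosphoprotein. To validate it, read the same fields after fixation and again after staining, with exposure unchanged and buffer-only wells included. The peroxide-free wells should retain their red cell count, including the faintest cells.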